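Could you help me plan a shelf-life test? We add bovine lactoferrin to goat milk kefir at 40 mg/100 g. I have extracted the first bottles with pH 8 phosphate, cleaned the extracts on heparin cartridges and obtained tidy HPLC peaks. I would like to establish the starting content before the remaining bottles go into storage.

First run kefir with and without a known lactoferrin addition, because tidy peaks reveal nothing about protein left in the curd. Your buffer often performs well, but experience varies between laboratories. Keep it if at least 90% of the addition returns.

Otherwise, combine 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 in phosphate, adjusting to pH 6.0 last. Include all four; heparin binding tolerates this much urea. At your low content, consider pooling two or three extractions. Only one laboratory's work supports this mixture, so verify recovery in your kefir.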